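**When the marker shapes the specimen**

A probe in a living system can alter the thing being measured, often with no visible damage.

In yeast, a tagged fragment of the prion protein Sup35 is used to follow aggregates. It can abolish the size difference caused by a mutation, possibly by attracting chaperones. Strains lacking the tracer show what was hidden.

In rat brain slices, paired pipettes can detect far fewer synaptic connections than optical recording does, possibly because spilled nucleotides suppress transmission. Both methods give reproducible answers, and in each field it takes a measurement without the usual probe to expose the discrepancy.

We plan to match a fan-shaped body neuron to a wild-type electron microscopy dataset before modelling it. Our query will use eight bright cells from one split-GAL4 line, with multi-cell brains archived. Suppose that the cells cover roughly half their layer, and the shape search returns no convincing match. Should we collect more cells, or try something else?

The query and the reference differ in their exposure to the labelling tool. The driver corresponds to the tracer or pipette solution, and the wild-type dataset to the probe-free measurement, although no common mechanism is implied. A split-GAL4 line can apparently shorten fan-shaped body arbors. Evidence is limited, and toxicity remains a guess. Such shortening could make a familiar layer-spanning neuron look like an unmatched new type.

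More bright cells from this line cannot establish its normal extent. First retrieve the multi-cell brains and compare their known types with other lines. Several types shortened only here would implicate the driver. Next repeat the search using soma, tract and other arbors, leaving out the disputed width. If the same cell appears with a full arbor, model that. If none appears, seek an independent driver, and meanwhile run the model at both half and full coverage.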